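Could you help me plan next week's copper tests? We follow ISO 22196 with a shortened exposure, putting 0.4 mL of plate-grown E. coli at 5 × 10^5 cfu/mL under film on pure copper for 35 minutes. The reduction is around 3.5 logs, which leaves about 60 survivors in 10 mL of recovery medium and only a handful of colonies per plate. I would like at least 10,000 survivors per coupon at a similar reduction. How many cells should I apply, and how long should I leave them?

A quick copper-binding calculation would tell you that a heavy inoculum soaks up the ions and needs a longer exposure. That can underestimate killing by two logs or more, and the extra time would cost you your survivors. On metallic copper, expect roughly the same reduction from 10^5 to 10^9 cfu/mL, possibly because the metal keeps releasing ions and also kills by contact.

1. Keep your plate pre-culture exactly as it is. Broth-grown cells are less susceptible, so get the extra biomass from more plates. Use 1/500 nutrient broth for every suspension.

2. Stay at 35 minutes for both copper and inert controls, and calculate R = log10(control count / copper count).

3. Plan with survivors = density × volume × 10^(−R). At 10^8 cfu/mL, 0.4 mL and R = 3.5, you should recover about 13,000 cells, or about 130 colonies from 0.1 mL of your recovery liquid.

4. Test that prediction, because support for it is limited and findings differ between laboratories. Run 10^6, 10^7 and 10^8 cfu/mL side by side with at least three independent cultures. Regress R on log10 density and ask whether the slope's confidence interval excludes a change that matters to you. Coupons without survivors give only lower bounds on R. Leave out your old runs, since R can move by about a log between experiments.

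5. If R needs adjusting, run a time course with your own cells on fresh, identically handled coupons.

6. Make sure recovery stops the killing. Compare survival of a small inoculum in saline, fresh recovery medium and recovery medium pre-incubated with copper. The counts should agree, and full-strength nutrient broth is a good first choice.

When you write this up, declare the higher inoculum as a departure from the standard.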